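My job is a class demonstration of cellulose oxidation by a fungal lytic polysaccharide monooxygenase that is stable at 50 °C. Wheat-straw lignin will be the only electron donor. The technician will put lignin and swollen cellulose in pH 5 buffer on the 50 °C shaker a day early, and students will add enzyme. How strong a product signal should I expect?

Heat damage is the obvious fear, but this enzyme tolerates the temperature. I'm less easy about handing out a day-old mixture, since chemistry doesn't wait for the official start. Even on ice, mouse blood can lose most of its arginine in hours, probably through continuing enzyme action.

My waiting sample is the slurry. I'd have guessed that soaking helps by releasing the phenolics that apparently carry electrons. Instead it can lower the oxidized sugar yield, with nothing discarded, for reasons unknown. I should be ready for weaker peaks, by an uncertain amount, and students who underrate lignin.

I'll supply dry, unwashed lignin, enough for 10 mg/mL, and have students add buffer, cellulose and enzyme together, then incubate for 24 hours. As reports are inconsistent, my rehearsal will compare replicate day-old and fresh mixtures, with equal time after enzyme addition.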